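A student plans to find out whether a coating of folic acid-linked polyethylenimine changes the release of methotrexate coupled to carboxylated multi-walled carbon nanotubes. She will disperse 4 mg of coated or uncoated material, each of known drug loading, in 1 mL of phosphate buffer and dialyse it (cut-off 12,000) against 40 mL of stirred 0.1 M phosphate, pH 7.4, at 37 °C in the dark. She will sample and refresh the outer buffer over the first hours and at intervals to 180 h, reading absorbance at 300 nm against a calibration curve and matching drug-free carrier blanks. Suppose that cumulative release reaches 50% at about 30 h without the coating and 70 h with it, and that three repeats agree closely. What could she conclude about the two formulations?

Let's draw two steps in series: methotrexate leaves the nanotubes, then crosses the membrane. Could the second set the pace? Methotrexate is about 454 Da against a 12,000 cut-off, so from a 1 mL bag into stirred buffer we would expect a half-time of roughly an hour or a few. To explain these curves, the membrane would have to impose tens of hours, and 40 more for one formulation despite identical bags. That is unlikely, and a free-drug run would measure the small lag. The refreshed 40-fold outer volume also keeps back-diffusion minor.

Next we ask whether the absorbance is really drug. Folate absorbs near 300 nm, but the matching carrier blanks account for shed coating. Any leftover folate signal would make coated release look faster, so it would not explain the slowing.

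She can conclude that the coating slows methotrexate release under these conditions, extending the half-release time from about 30 to 70 hours, or roughly 2.3-fold. We can't tell whether it acts as a physical barrier or holds the anionic drug electrostatically, and behavior in serum or acidic compartments would need its own measurement.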